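If infected mice do barely better on a drug than on its solvent, you might dismiss the drug. But a solvent made of DMSO and polyethylene glycol can fight bacteria and calm inflammation unaided, leaving less illness to cure.

Now picture a protein that seems no more concentrated at a worm embryo's division spindle than an injected tracer, dextran. Is it just drifting in? Perhaps not, because dextran collects there too, and nobody knows why. Both benchmarks have moved in the direction we were looking.

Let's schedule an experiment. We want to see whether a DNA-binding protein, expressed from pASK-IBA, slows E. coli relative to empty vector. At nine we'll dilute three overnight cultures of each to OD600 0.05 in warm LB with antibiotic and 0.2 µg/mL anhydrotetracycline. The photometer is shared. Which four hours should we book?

Before booking, ask what our benchmark goes through, since any response of its own eats into the contrast. Our equivalent of the solvent or dextran is the induced empty vector. If it lags, we could watch all day and wrongly decide that the protein does nothing.

And with anhydrotetracycline present from inoculation, it can lag, even though cells without a plasmid grow normally. That remains unexplained, but waiting helps. So leave the inducer out at nine. Monitor each culture until OD600 0.5, split it, and add inducer to one half and solvent to the other. Book the four hours from that point, read every thirty minutes, and make sure that the empty-vector halves stay together.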